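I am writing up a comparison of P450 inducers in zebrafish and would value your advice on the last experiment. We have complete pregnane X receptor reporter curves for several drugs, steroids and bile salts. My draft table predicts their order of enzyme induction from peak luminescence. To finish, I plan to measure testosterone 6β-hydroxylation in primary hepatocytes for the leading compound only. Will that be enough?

You need hepatocyte curves for every compound you rank. Reporter potency carries over approximately, but peak height may not, possibly because hepatocytes break down steroids and bile salts. For example, androstanol beats phenobarbital on luminescence, yet you should provisionally expect only about half as much enzyme activity from it, even though zebrafish lack the constitutive androstane receptor.

Treat for 48 hours across each reporter's active range, reaching about 3 mM for phenobarbital and confirming cell survival. Tabulate half-maximal concentration and maximum separately. Evidence here is sparse, so let your measured enzyme maxima set the order.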